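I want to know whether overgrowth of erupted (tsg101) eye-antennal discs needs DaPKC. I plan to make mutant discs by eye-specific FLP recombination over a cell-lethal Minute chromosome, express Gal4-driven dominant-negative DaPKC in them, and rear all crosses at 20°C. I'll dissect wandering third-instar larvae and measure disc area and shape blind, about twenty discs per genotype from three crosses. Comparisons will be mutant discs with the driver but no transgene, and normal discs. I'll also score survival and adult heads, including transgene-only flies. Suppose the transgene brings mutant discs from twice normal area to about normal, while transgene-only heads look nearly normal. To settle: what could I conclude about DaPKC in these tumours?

Your final area reflects which cells are made, how many survive and how long they grow. Recombination produces mutant cells, their Minute homozygous twins die, and some unrecombined cells remain. Both mutant groups share that starting point and the driver, so their difference should come from the transgene.

Once expressed, that protein could compete with DaPKC, tie up partners such as Par-6, or simply make cells sick. Tying up those partners largely disables the complex you mean to test, although it prevents you from singling out catalytic activity. General toxicity would have to halve disc area while barely marking transgene-only heads, which is unlikely, particularly with modest Gal4 activity at 20°C. Your survival counts will show whether those heads represent only escapers. An unrelated toxicity confined to mutant cells remains possible, but nothing here favours it over DaPKC inhibition.

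At dissection, wandering larvae may differ in age because tumours delay pupariation, and area misses tissue hidden in folds. Extra folding is unlikely to conceal a twofold difference without showing in your shape scores. A shorter delay could contribute, but would most likely follow from suppressing the tumour, so just record days to wandering.

You could reasonably conclude that erupted overgrowth depends substantially on DaPKC function, as tested by dominant-negative inhibition, and that normal eye growth is much less sensitive to this treatment. That would not establish that DaPKC is hyperactive, or whether it supports proliferation or survival. DaPKC RNAi would be useful independent confirmation, but your design supports the conclusion as planned.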